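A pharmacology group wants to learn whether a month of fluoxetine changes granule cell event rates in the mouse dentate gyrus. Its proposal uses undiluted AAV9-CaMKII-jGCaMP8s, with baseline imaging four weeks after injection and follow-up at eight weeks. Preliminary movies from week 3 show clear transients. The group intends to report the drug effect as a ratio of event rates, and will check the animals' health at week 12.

Question 1. What is the usual analysis, and why does it fail here?

One would divide the follow-up rate by baseline and credit the drug. However, abundant jGCaMP8s, like GCaMP6s, can itself drive granule cell hyperexcitability and generalized seizures, typically in weeks 6–8. The ratio would mix these effects with treatment.

Question 2. Which change helps most?

The group should replace the sensor with GCaMP6f, which is much less likely to provoke seizures, despite detecting fewer small events. It should use the lowest workable dose from a full-duration dilution pilot in implanted mice. Vehicle controls at matching times are also needed, but they cannot rescue the original plan, because both groups could be epileptic.

Question 3. Would healthy mice at week 12 validate the experiment?

They would not, because seizures often subside by then. Pilots and GFP controls need weekly EEG, EMG and video for 24–48 hours. This applies to GCaMP6f as well, since evidence of its safety is sparse. Mice that seize should be reported and analyzed separately.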